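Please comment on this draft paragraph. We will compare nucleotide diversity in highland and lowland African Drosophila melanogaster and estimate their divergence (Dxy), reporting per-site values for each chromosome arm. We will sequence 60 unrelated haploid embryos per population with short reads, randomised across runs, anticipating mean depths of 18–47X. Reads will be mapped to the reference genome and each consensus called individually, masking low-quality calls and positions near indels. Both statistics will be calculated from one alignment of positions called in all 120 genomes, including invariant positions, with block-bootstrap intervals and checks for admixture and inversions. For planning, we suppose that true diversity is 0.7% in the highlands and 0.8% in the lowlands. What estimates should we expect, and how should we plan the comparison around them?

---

My first instinct is to expect 0.7% and 0.8%, with Dxy at least their average. Invariant positions are included, so the denominator looks right, and haploid embryos remove the problem of missed heterozygotes. Even 18X should call a haploid base well.

But a position has to pass 120 times. If each genome independently loses 1% of sites, about 30% survive, and at 3% fewer than 3% do. Failures overlap in reality, so retention will be better, and random loss would still leave plenty of unbiased sequence. What matters is whether the loss is random.

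I doubt it is. Reads with several differences from the reference map less well, and indels cluster in weakly constrained sequence where substitutions are also common. An indel at 2% frequency has about a 91% chance of appearing among 120 genomes, and one carrier removes its neighbourhood for everyone. I also know that single haploid embryos usually need whole-genome amplification, which makes coverage uneven. Where depth dips, a reference-like haplotype may pass while a divergent one fails. The shared alignment therefore becomes enriched for conserved sequence with every genome added.

Could the existing safeguards catch that? Randomising runs balances batch effects, the bootstrap resamples already filtered sites, and the admixture and inversion checks address other things. Sharing positions may preserve the ranking of the populations, but it cannot preserve absolute values. If the more variable half of the genome had 1.2% diversity and the rest 0.4%, retaining them at 20% and 60% would turn 0.8% into 0.6%. That illustrative bias is twice the anticipated population difference.

I am fairly sure the draft would give diversities below 0.7% and 0.8%, and a depressed Dxy, plausibly by tens of percent, though I cannot fix the size. I would replace the complete alignment with pairwise counting, dividing summed differences by summed callable comparisons for each arm, invariant sites included. Because deeper genomes would still recover more divergent sequence, I would downsample to a common depth before calling. The comparison should rest on those estimates, described as probably still slightly low.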